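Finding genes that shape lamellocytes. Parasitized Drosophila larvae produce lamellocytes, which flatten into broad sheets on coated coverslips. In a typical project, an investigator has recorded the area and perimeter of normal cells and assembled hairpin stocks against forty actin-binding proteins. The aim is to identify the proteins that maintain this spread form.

Express the hairpins with Tep4-Gal4. This prohemocyte driver is also active in lamellocytes, where it exceeds atilla-Gal4 in strength. Marker drivers begin only during differentiation and risk false negatives, while HmlΔ-Gal4 is silent in these cells.

Suitable positive controls are frl, Rac2 and Cdc42 hairpins, all of which produce stellate lamellocytes. Depleting WAVE or Arp2/3 leaves the outline intact and can make a working screen appear broken.

Efficiency is untested for most targets and should be checked by immunostaining. Successful knockdown largely clears the signal from lamellocytes, while surrounding plasmatocytes retain it.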